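Dear Colleague,

Enzyme digestion of a nematode larva has one job, which is to let antibodies through the cuticle to the cells beneath. Too little leaves the animal dark, and too much destroys it. Nobody knows why strains need such different times, so careful workers stop by appearance.

Acid treatment of cellulose is supposed to turn the whole sample into measurable sugars. Coarse, clumped powders can resist the standard hour, probably by keeping acid from their interiors, and so seem poorer in glucose than they are. Both examples show how incomplete opening can pass for a real shortage.

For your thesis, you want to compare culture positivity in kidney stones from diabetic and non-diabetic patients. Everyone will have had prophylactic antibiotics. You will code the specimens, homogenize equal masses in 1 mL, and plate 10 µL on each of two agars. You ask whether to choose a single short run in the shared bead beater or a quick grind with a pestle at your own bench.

Read stone for cuticle or cellulose clump, and colonies for stain or sugar. Organisms probably stay buried in what the pestle leaves. With one colony standing for 100 CFU/mL, lightly colonized stones could drop out altogether. If one group has more of them, you could report a difference in colonization that really reflects detection.

Book the beater. The larvae might make you fear overtreatment, but in stones a brief run appears to recover more than it kills. Quick grinding loses perhaps a quarter of positives, on the modest evidence available. Use metal beads and reinforced tubes, beginning with 15 seconds at about 8,000 rpm. Instruments differ, so practise on spare fragments, take the shortest run that yields a slurry, and apply it to both groups.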